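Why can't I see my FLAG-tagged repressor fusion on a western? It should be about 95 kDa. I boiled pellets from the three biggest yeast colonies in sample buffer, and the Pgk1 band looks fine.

My best bet is poor extraction. Boiling intact yeast releases enough of a small, abundant protein like Pgk1, but can miss a scarce 95 kDa one. Your choice of colonies is a close second. I'd work through the causes in this order:

- To improve extraction, harvest about 2.5 OD units from log-phase cultures in selective medium, induced if necessary. Incubate in 200 µL of 0.1 M NaOH for five minutes at room temperature, spin, and boil the pellet for three minutes in 50 µL sample buffer. Spin again and load 10 to 15 µL.
- The biggest colonies may have lost expression, because repressor fusions can slow growth. Test several small and medium colonies from a fresh transformation. If only those express, try a weaker or inducible promoter. If yours is Zif268 fused to Tup1 or Sin3, rebuild it as TetR-Tup1 with tet operators in the target instead. Those Zif268 fusions can stall growth even at moderate expression, probably by silencing genes near chance matches to the short binding site.
- Large proteins can transfer poorly even when Pgk1, at 45 kDa, looks fine. Use an 8% gel and wet transfer at 100 V for 90 minutes in the cold, with 10% methanol. Check that the 100 kDa marker has left the gel.
- FLAG detection may be too weak, especially with a single tag. Try fresh M2 antibody at 1:1,000 overnight at 4 °C with a sensitive substrate.
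- The construct may have a frameshift, an early stop or a missing tag, so sequence the whole plasmid if you haven't already.

One blot should separate most of these. Run the new extracts from big and small colonies beside an untagged strain and a known FLAG-tagged protein, ideally of similar size. A blank positive control points to detection or transfer, whereas a good one points to your samples. Probe the whole membrane, because fusions can run high and smaller specific bands suggest degradation.

If it's still blank and the sequence is right, bead-beat in 20% TCA to limit proteolysis, then try a FLAG immunoprecipitation or a 3xFLAG tag. Check your target's expression too, since a repressor can work at levels too low to see on a western.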